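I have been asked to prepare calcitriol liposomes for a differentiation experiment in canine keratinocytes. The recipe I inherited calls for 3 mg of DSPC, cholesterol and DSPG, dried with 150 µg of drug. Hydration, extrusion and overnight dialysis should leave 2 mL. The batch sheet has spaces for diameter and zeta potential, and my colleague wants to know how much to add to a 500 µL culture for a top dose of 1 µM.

The DSPC is what I need to settle first. Combined with cholesterol, it keeps only around 2% of the calcitriol through this workup, whereas unsaturated DOPC keeps around 60%. Closely packed saturated chains may exclude the drug, although that is unproven. Making the surface positive would not improve matters. Nothing here requires a rigid bilayer, so I will use DOPC.

For planning, the stock in µM is 2.4 × micrograms added × fraction retained / final milliliters. Complete loading would give 180 µM and suggest adding 2.8 µL per culture. The inherited recipe would really give about 3.6 µM, so I would need nearly 140 µL of the 500 µL. DOPC should give about 108 µM and need just 4.6 µL. That brings in at most about 14 µg of lipid per mL, which I will check the keratinocytes tolerate.

The batch sheet also needs a drug assay, because nearly empty vesicles would pass both of its existing checks. I will set aside one sample before extrusion and another after dialysis, record both total volumes, and quantify drug and lipid by reversed-phase HPLC. Loading in percent is 100 times the final drug concentration over the starting concentration, multiplied by final volume over starting volume. If lipid recovery is equally low, I have lost vesicles. If only the drug is low, loading is poor.

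My colleague's volume in µL will then be 500 divided by the measured stock in µM, recalculated for every batch. Each batch gets an empty liposome control at equal lipid, alongside free calcitriol for comparing activity.

The retention estimates are not widely confirmed, and our cholesterol content or dialysis could move them, so I will label tubes only with assayed values. Anything kept in the refrigerator gets measured again before use.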